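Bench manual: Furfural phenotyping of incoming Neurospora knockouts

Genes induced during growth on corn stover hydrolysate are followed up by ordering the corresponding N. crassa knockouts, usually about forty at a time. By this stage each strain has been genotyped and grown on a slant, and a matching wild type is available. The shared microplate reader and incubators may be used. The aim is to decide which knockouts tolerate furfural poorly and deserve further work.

Assay every knockout on solid medium as well as in microplates, and reject none on optical density alone. A strain with plainly impaired colony growth on furfural can give an ordinary liquid curve. Few such cases are documented and the cause is unsettled, so note how often your own results disagree.

1. Expose wild type to 0, 15, 30 and 60 mM furfural in both formats, since their dose responses may differ. Carry forward a middle and a high dose for each, as one concentration can miss a phenotype.
2. Use a single carbon source throughout, because tolerance depends on it.
3. Inoculate agar with equal spots, with and without furfural. Run three independent replicates, each with its own wild type to control for day effects.
4. Mark the colony edges for several days. Do not discard blank plates early, because even wild type may sit still for most of two days at 60 mM. Write down the waiting time, then fit radius against time over the growing period.
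5. Divide treated rate by untreated rate for each strain, then divide the knockout's ratio by the wild-type ratio. A result under one shows sensitivity over and above ordinary sickliness.
6. Meanwhile, load wells at two million conidia per milliliter and read at 15-minute intervals for roughly 20 hours. Remove the matched blank and starting signal so that only growth is counted.
7. Calculate the extra time to detectable growth caused by furfural and, separately, 1 − treated/untreated endpoint absorbance. An integrated curve would merge these distinct traits.
8. Let wild-type replicate variation define the normal range. One reproducible sensitivity in either format is enough to keep a strain, because requiring agreement would lose real hits.
9. Examine retained strains for germination at four and six hours, which distinguishes early injury from later extension defects.
10. Restore the gene and look for rescue where the phenotype appeared, since an assay without a defect cannot show rescue. Then try constitutive expression for added tolerance, and retest on the stover substrate.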